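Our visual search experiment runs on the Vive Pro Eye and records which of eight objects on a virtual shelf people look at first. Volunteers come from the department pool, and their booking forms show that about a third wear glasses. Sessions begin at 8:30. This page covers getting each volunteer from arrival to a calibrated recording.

1. Warm the headset until its lenses and the glasses stay clear when worn, because fog disrupts tracking.
2. Fold the bottom rubber flaps down at every fitting. Glasses can push them against the lenses, covering the infrared illuminators even when the picture looks fine.
3. Calibrate with glasses on. After a failure, recheck flaps and fog and retry before excluding anyone. This generally works, though the evidence is informal, so log the outcomes.
4. Validate against known targets, because gaze recorded through glasses remains less accurate and precise.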